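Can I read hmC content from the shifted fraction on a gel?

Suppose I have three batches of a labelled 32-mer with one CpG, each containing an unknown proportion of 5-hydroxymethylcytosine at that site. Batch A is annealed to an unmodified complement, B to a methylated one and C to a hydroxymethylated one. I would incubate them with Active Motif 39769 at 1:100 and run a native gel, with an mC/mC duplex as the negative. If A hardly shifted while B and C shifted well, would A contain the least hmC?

That reading could label a fully hydroxymethylated batch as almost free of hmC. On short duplexes, 39769 barely binds hmC across from unmodified cytosine, even at 1:100, although it binds hmC/mC and hmC/hmC. Batch A will shift poorly however much hmC it holds. Your negative lane will look reassuring too, since the antibody also barely binds mC/mC. Nobody knows why the opposite base matters.

To compare content, get the strands completely apart before adding antibody. Short complementary oligos can find each other again during a long incubation, so purify the labelled strand under denaturing conditions that resolve it from its complement, or use stock that was never annealed. This also stops the hmC in batch C's complement from contributing to the signal.

Run equal amounts of the three single strands beside standards of the same sequence with known hmC proportions. Choose an antibody dilution at which the standards give clearly graded shifts, then read each batch from that curve and rank them on those values.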